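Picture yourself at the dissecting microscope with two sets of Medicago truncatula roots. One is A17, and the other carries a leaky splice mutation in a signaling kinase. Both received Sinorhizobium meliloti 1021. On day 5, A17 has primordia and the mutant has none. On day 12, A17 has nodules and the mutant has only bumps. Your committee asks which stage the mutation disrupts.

You will want to answer "initiation." What you can defend is "primordia were late with 1021." That strain is a relatively poor partner for A17. Wild type can still start on time with it, but a leaky mutant may slip by days, so that you never see its later troubles. Another hundred plates would carry the same bias.

So set up four groups together: each genotype with 1021, and each with the highly compatible Sinorhizobium medicae WSM419, at the same cell density. Look at infection threads with marked bacteria near day 3. Tally primordia, white nodules and pink nodules near days 4, 10 and 18. Follow up with acetylene reduction, sections of pink WSM419 nodules and shoot dry weights.

Now ask the central question. Does the mutant's distance from wild type change with the partner? If the lag disappears, it was strain-dependent. Whatever persists with both belongs to the allele under your conditions. This warning rests on very little genetic material, and its mechanism is unknown, so let your own four groups decide.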